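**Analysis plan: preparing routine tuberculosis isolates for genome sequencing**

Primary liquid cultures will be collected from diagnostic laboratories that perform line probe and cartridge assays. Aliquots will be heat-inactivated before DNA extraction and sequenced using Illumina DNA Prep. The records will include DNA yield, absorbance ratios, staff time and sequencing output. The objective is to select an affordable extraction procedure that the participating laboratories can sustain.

Conventional selection would exclude alkaline kits for denaturing DNA and rank the remainder by yield and purity. This would discard workable options and could favour unusable ones. Purified GenoLyse extracts can sequence comparably to CTAB extracts, whereas Xpert buffer extracts can fail despite high yields.

We will therefore split each washed, DNase-treated sample between CTAB and GenoLyse. GenoLyse lysates will be heated for ten minutes at 95°C, cleared, ethanol-precipitated and cleaned with an equal volume of AMPure XP beads. Xpert buffer will be excluded, and any additional reagent will be assessed separately.

Every extract will undergo PCR for a mycobacterial target of approximately 600 bp. Neither yield nor A260/230 will determine acceptance. The deciding outcomes will be library concentration, fragment size, mapped fraction and median depth, compared within cultures at equal read counts.

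Because existing evidence shows only feasibility, we will include low-yield cultures and count all failures, including those after positive PCR. We will adopt GenoLyse if it performs comparably. Resistance calling will require separate validation.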